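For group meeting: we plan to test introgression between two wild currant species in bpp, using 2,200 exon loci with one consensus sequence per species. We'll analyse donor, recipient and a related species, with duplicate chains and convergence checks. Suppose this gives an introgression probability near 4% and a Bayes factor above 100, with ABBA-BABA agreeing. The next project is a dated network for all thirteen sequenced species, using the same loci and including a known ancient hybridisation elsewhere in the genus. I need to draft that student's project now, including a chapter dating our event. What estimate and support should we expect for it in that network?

A Bayes factor above 100 sounds decisive, and ABBA-BABA agrees. Most people would expect the larger network to return about 4% with a tighter date. The loci are the same, after all.

How could the event disappear instead? Poor mixing is one route, but your duplicate chains make that an unlikely source of the first result. Consensus sequences can distort population sizes and times. They do so in both analyses, though, so they don't readily explain a change.

What does the small analysis actually establish? It shows that one introgression edge fits better than none among three species. That edge is the model's only way to absorb an asymmetry. Ancestry from an omitted lineage could supply one. So could unequal substitution rates, combined with repeated changes at the same sites. With 2,200 loci, a slight mismatch can earn a huge Bayes factor, and 4% is a slight signal.

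Doesn't ABBA-BABA rule this out? No, because it reads the same asymmetry in the same data. It is open to the same confounders and doesn't identify the donor.

Is there a concrete alternative here? You already know of an ancient hybridisation in the genus. If it affects your three species or the outgroup unequally, modelling it could absorb the signal. If it lies wholly apart, it matters less. Even then, ten more species will change the ancestral estimates and offer other donors. And as the introgression probability approaches zero, its date becomes essentially unidentifiable.

So I would not promise 4% or strong support. I would plan for a smaller estimate, possibly near zero, with weak support and a broad date. The event may survive, and I can't give reliable odds, but its loss is a serious risk. First fit a reduced network containing your trio and the ancient hybridisation's lineages, with and without your edge. Draft the chapter as a test of whether the event is real, with dating conditional on that result.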